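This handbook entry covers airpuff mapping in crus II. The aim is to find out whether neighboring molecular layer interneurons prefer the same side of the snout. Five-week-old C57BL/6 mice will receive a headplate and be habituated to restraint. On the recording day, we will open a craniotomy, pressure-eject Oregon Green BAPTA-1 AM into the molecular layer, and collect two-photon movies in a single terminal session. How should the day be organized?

Use the ordinary acute schedule. Interneurons near an AAV2/1-hSyn-D3cpv injection have an imaging window that closes around day 6, followed by visible axonal blebbing and cell death. These mice receive a synthetic dye and no virus, and recording ends within hours, so that deadline does not apply.

1. Load the dye under anesthesia, with appropriate analgesia. Use gentle pressure, because forceful ejection injures tissue.
2. Cover the craniotomy with agarose and a coverslip to limit brain movement.
3. Wait about an hour, so that cells can take up the dye and cleave its ester groups.
4. Let the mouse wake fully, because anesthesia abolishes the interneurons' airpuff responses.
5. Identify interneurons by their size and position, since the dye also enters glia.
6. Interleave left and right puffs, so that drift affects both equally. Average about 40 trials per side to bring the responses out of the noise.

Compare each cell's two averages with those of its neighbors. Book loading and recording for the same day, as planned.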